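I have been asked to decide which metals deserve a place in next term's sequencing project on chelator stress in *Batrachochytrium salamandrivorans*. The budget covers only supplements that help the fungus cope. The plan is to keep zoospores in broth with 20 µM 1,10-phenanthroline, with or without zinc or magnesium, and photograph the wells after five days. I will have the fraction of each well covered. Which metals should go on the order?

Coverage comes from spores developing into sporangia, so a well of arrested spores scores low whatever they could do later. That matters here. Neither metal gives detectable rescue during these five days, yet both partly restore later growth in plain medium. The planned photographs would have me strike off two metals that help.

I will set up solvent-only, metal-only, chelator-only and combined wells from several independent harvests. The metal goes in at the start, as 100 µM ZnCl₂ or 20 mM MgCl₂. I won't raise the zinc, because higher doses precipitate or impair growth.

I also need 4 and 100 µM phenanthroline alongside 20 µM. I expect unaided recovery from the lowest dose and none by day 9 from the highest, leaving the middle one to show the benefit. The effect is known from one strain, so this doubles as a check on ours.

The essential step comes after the day 5 photographs. Even if nothing has grown, I will change every well identically to plain medium, 1 mL per well in 24-well plates, and photograph again to check that spores remain. On day 9 I will image with the same settings and confirm that new area is developing sporangia rather than precipitate. That timing works, though it may not be the best.

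At each time I will compare combined with chelator-only wells, using a beta mixed model that accounts for harvest and correcting for multiple comparisons.

The proposal should claim only improved recovery. The metal might keep spores alive or merely speed regrowth, and rescue does not establish a metalloprotease target.

If both groups regrow equally, I will try more chelator, and if neither regrows, less. A metal that still shows no gap comes off the order. Any metal that pulls ahead by day 9 goes on it, with the recovery phase kept in the project.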